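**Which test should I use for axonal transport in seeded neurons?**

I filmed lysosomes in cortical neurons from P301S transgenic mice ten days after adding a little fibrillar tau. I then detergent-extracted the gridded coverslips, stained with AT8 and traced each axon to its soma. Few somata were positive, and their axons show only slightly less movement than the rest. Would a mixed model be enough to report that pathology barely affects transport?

**Best answer:** Reporting a negligible effect could mean missing a defect that both groups share. In these neurons, light seeding can produce few inclusions but widespread diffuse and punctate AT8 staining, which extraction hides. If a fraction f of your controls is equally impaired, you measure (1 − f) times the true difference. With half impaired, you lose half the effect, whichever test you use.

The evidence for this pattern is thin and labs report mixed results. Its link to dysfunction is correlational and based on network activity, so you need to test it for transport.

1. Pilot seeded and unseeded P301S cultures. Fix in 4% paraformaldehyde without detergent, then permeabilise and stain for AT8 and a neuronal marker. If negative neurons are scarce, reduce the dose or incubation time. Failing that, use unseeded cultures as your reference, which cannot establish cell autonomy.
2. Film transport in P301S and wild-type cultures, each with and without seeds.
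3. If AT8 distinguished the pilot cultures, stain filmed coverslips likewise and extract sisters to confirm insoluble aggregates. Otherwise, call inclusions blind with MC1, pFTAA or extraction, and skip steps 5 and 6.
4. Image somata and axons sensitively enough to catch faint signal, adding a lower exposure for inclusions. Match settings across conditions.
5. Take cutoffs for somatic intensity, neuritic intensity and puncta density from identically processed unseeded P301S neurons. Their 95th to 99th percentiles are an unvalidated starting point.
6. Without seeing the movies, label cells as inclusion-bearing, early pathology (above baseline without inclusions) or apparently unaffected. That last label requires baseline signal in the soma and every traceable process, including the filmed axon.
7. Compare classes within coverslips and vary the cutoffs. If the pilot worked, also plot transport against continuous AT8 burden.

Above all, check whether negative neighbours move lysosomes as well as unseeded P301S neurons do. A shortfall could mean undetected pathology or network effects.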